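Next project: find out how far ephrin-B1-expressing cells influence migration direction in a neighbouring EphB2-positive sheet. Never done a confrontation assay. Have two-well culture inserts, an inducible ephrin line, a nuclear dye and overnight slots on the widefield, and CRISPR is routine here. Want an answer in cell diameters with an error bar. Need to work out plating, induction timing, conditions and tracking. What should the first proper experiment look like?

Confront inducible ephrin-B1 cells with EphB2 cells, track nuclei overnight, and plot directional bias against distance from the boundary, compared with uninduced and receptor knockout controls.

- Label the ephrin cells with CellTracker and seed 70 µl per insert well at roughly 5 × 10^5 cells/ml, aiming for confluence the next morning.
- Assuming a Tet system, add doxycycline at 0.1 to 1 µg/ml about 16 to 24 hours before contact and keep it present. Confirm surface ephrin by staining.
- Time gap closure in a pilot. The 500 µm gap can consume your whole slot, so pull the inserts early enough to start imaging two hours before contact.
- Run induced and uninduced cells against both EphB2 and EphB2 knockout responders, since induction might shift distant cells without EphB2 signalling and inflate the range. Check that knockouts aren't repelled at contact, as other EphBs can substitute. Include parental cells with doxycycline to reveal leakiness and drug effects.
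- Image at 10x every 5 to 10 minutes for 16 hours, at 37°C with CO2, covering at least 500 µm into the sheet. Use the lowest trackable dye concentration, since nuclear dyes can impair migration.

Track with StarDist and TrackMate, redefining the boundary in each frame. For each displacement over about 30 minutes, calculate the cosine of its angle to the boundary normal. Align movies to first contact, choose a fixed analysis window from the pilot, and bin by distance, using median neighbour spacing as one cell diameter.

Subtract each responder's own uninduced profile, because collision alone redirects cells and knockouts may migrate differently. Then subtract the knockout's shift from the EphB2 sheet's, which assumes similar nonspecific effects in both, and define range as the distance where the difference falls to half its boundary value. Run two or three inserts per condition on four separate days, and report the mean and 95% confidence interval across days, since neighbouring cells aren't independent.

If contact is too ragged to time, let the sheets meet uninduced and then induce, accepting a slower onset. Either way, fix at the end and stain for phospho-Eph to see whether the movement bias extends beyond receptor activation.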